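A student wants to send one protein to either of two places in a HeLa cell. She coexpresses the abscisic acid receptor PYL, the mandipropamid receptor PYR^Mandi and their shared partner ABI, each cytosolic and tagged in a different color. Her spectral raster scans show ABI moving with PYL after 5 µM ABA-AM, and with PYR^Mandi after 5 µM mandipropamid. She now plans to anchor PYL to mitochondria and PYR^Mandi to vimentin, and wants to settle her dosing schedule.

**1. Most people would keep both drugs at 5 µM, since both worked. What does that overlook?**

She has examined only the intended pairs. PYR^Mandi was engineered from an ABA receptor, and although it is described as ABA-insensitive, 5 µM ABA-AM makes it bind ABI weakly, even with PYL competing. Some ABI meant for mitochondria would land on vimentin. The leak runs one way, since mandipropamid does not detectably activate PYL.

**2. How should she choose a better dose?**

She should test each drug against both receptors at 5 µM, then titrate ABA-AM downward. Near 200 nM, she can expect off-target binding below 10%, with recruitment to PYL within about ten minutes. At each dose, she should do the following.

- Keep cells whose three intensities lie within threefold of each other, and analyze them by raster spectral image correlation spectroscopy.
- Calculate max(Gij/Gi, Gij/Gj) for each pair, where Gij is the cross-correlation amplitude and Gi and Gj are the autocorrelation amplitudes.
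- Fit a diffusion model to the cross-correlation. Meaningful parameters indicate binding, however weak. Assign zero if noise prevents meaningful convergence.
- Subtract the value for unlinked fluorophores and normalize to tandem fusions, both measured that day.

The right dose combines tolerable leak with enough intended binding. She should judge each drug separately, because ABA-AM may give only about half as much intended binding as mandipropamid.

**3. How can she confirm her choice with the anchored receptors?**

She should measure ABI colocalization with both structures before and after treatment. To switch destinations, she can apply 200 nM ABA-AM, release ABI with 20 µM of the antagonist PANMe, and then add 200 nM mandipropamid. These starting doses rest on limited evidence from one cell line, so if vimentin gains appreciable ABI during the first step, she should lower ABA-AM further.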